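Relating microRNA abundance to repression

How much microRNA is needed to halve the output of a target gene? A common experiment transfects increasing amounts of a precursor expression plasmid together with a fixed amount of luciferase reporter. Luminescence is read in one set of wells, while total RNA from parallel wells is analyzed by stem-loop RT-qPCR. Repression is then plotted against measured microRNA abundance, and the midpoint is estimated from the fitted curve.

The abundance axis must be validated before fitting. Carried-over plasmid can be read as microRNA, and because it rises with dose, a smooth curve may still overstate the amount required. No-RT controls miss most of this signal, which itself depends on reverse transcription.

At every dose, digest total RNA with DNase I, inactivate the enzyme, and assay it beside a matched mock-treated aliquot. With ΔCt equal to target Ct minus reference Ct, the overestimate is roughly 2^(ΔCt treated − ΔCt mock). Its size varies by assay and must be measured. Fit the curve to treated values only.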